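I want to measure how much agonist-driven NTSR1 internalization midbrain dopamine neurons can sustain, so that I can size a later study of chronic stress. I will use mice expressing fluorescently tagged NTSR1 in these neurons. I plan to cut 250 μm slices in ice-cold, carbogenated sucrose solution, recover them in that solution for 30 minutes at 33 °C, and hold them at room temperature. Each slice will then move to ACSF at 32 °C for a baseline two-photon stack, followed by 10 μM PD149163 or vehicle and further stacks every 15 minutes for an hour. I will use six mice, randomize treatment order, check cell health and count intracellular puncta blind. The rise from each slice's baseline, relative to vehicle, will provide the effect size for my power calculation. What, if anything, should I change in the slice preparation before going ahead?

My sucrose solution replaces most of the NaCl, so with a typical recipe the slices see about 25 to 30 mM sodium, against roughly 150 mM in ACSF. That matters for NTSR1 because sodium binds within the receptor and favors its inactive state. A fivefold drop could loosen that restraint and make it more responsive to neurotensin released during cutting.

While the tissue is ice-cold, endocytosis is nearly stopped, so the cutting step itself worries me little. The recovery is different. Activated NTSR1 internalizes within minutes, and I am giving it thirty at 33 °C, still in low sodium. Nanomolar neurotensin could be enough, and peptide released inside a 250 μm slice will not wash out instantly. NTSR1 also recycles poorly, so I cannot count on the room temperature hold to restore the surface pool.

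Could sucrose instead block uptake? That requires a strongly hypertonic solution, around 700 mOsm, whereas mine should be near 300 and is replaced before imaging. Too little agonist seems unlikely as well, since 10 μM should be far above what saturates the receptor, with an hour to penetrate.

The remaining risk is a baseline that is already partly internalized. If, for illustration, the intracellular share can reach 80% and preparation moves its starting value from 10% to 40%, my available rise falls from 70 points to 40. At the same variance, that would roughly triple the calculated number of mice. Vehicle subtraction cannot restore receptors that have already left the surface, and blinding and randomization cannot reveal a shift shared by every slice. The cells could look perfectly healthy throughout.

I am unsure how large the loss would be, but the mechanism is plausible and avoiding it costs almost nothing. What would actually keep released neurotensin off the receptor? Restoring sodium would not be enough, since neurotensin activates and internalizes NTSR1 at normal sodium too. A reversible antagonist would occupy the binding site through the vulnerable period, and by favoring the inactive receptor it should also deal with my worry about low sodium.

The price is possible carryover into imaging. However, the slice will be perfused with fresh ACSF and then given 10 μM agonist for an hour, which should compete well as the remaining antagonist leaves. I want the extent of internalization, so a slight delay in onset matters much less than a depleted surface pool.

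I will keep my solutions and temperatures, add the NTSR1 antagonist SR48692 throughout recovery and holding, and remove it when each slice moves to ACSF for its baseline stack. Agonist and vehicle slices will get the same washout, which I will lengthen if the first slices show good membrane labeling but respond slowly.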